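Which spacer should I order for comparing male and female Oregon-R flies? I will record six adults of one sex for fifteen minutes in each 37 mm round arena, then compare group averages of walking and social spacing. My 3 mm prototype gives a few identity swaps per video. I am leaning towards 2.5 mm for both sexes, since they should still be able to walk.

Lowering both lids equally seems fair, but tight ceilings distort female locomotion more, which can create an apparent sex difference. Keep 3 mm. Being able to walk at 2.5 mm would not prove that height harmless.

Your single-sex averages should largely tolerate swaps. Treat each video as one observation and hand-correct a few to confirm agreement. Report the outer band, about 3 mm wide, separately from the centre, where effects can otherwise go unnoticed. Even 3 mm is not proven optimal, and you can check it by piloting a taller arena.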